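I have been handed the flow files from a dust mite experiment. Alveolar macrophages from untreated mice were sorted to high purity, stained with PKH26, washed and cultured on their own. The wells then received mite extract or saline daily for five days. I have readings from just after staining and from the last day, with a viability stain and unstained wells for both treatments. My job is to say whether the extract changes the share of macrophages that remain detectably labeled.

I will divide live positive cells by all live macrophages in each well, using matched unstained wells for thresholds, and compare treatments against the starting value. In an allergen-exposed lung I would also want harvests during the challenges, because dendritic cells can briefly acquire dye and slip into a macrophage gate while monocytes and granulocytes stay negative. These wells hold only sorted macrophages, so there are no dendritic cells to miscount. The two readings answer the question, and I can go ahead with them.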